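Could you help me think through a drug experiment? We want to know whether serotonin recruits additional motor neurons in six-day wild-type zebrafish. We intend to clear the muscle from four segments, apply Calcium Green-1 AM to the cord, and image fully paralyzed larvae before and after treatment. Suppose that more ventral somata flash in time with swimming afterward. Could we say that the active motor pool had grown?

Most readers would first suspect that stronger contractions were shifting cells through focus, but paralysis takes care of that.

I am more concerned that you will name cells by a stain offered to all of them. A dye with no preference of its own marks one population only if that population has privileged access to it. Once the surrounding tissue is gone, being stained says much less about identity.

Motor neurons probably get that access through their axons in the muscle. Your preparation could cut some of those axons while letting interneurons load directly. Some interneurons are also ventral and fire with swimming, so their recruitment could be credited to the motor pool. You could conclude that more ventral cells were active, but not that they were motor neurons.

You can label most local motor neurons, and few other cells, with less surgery. Under 0.02% tricaine, take only the skin off both flanks. Leave the intact muscle in 50 µg/mL dye for one hour, shielded from light, and wash well. Sensory neurons take up little. The evidence for this selectivity is slim and comes from Rhod-2 AM, so check your technique by loading that red dye identically in a line with GFP motor neurons. You should find it in around 85% of GFP cells, with around 5% of dyed cells lacking GFP. Then run the serotonin experiment with Calcium Green, since Rhod-2 reports activity weakly here.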